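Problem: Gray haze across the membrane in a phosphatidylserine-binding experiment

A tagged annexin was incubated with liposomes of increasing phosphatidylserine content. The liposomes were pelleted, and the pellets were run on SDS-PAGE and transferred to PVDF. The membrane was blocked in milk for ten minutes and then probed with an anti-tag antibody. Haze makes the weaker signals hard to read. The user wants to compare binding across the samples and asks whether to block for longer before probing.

Yes, block fully first. Prior blocking can cost signal when lipids are spotted on the membrane and a test protein must reach their small head groups. Here, the annexin met its lipid in the tube, and the PVDF carries protein transferred from a gel. This is an ordinary western blot, with no lipid binding left for the blocker to obstruct. Repeat the blot, block for one hour in fresh 5% milk in PBS with 0.1% Tween 20, and then apply the antibodies with thorough washes. If haze persists, dilute the antibodies further.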